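Criteria built on familiar successes tend to fail on real cases of another sort. I've been reading about FTMap, which finds drug pockets by counting clusters of simulated small molecules. Its cutoff from soluble proteins rejects many known pockets in membrane receptors, probably because competing sites draw off probes and each pocket's share is split.

The same pattern appears when binding sites are labelled with a light-activated drug analogue. People accept a site only if the original drug blocks labelling, yet real sites for weak, oily drugs can stay labelled, possibly because both molecules fit. In both fields, recovering the rejects takes a looser rule and other evidence.

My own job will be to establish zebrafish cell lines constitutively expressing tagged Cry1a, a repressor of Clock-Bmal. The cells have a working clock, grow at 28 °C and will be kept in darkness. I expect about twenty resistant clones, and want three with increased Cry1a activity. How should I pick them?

My habit would be to shortlist whatever has more protein than the parent. That would be my pocket score or competition test, imported from proteins that don't regulate themselves. If active clones can fail it, I'd underestimate my success and keep a skewed set.

The analogy only tells me to check. The specific warning comes from human CRY1, where stable expression can leave total protein below parental with mRNA over tenfold higher and targets more repressed. It probably reduces both native CRY1 and the PER proteins that protect it. The evidence is slight, and I don't know that fish cells do this.

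I won't require increased total protein, even for the shortlist. Every clone with a full-length tagged band will advance, however faint. I'll measure a direct target, per1b, at several matched times against parental and empty-vector cells. Repression in low-protein clones would confirm my suspicion. Either way, I'll choose three independent clones whose repression reproducibly exceeds control variation.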